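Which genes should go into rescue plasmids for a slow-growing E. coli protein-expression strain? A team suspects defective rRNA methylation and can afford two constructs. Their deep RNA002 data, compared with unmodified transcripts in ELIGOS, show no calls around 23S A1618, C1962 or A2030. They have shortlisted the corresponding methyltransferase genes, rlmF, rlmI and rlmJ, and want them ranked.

A call requires both a modification and enough resulting errors in its particular sequence context. Assuming unmodified sites go uncalled, an absence multiplies the odds of loss by roughly 1/(1 − d), where d is that site's chance of being called in wild type.

For m6A1618 and m5C1962, d is low, so the odds barely move. For m6A2030, d is high, so they rise sharply. Rank rlmJ first and leave the others unresolved. Because detection is inconsistent across labs, confirm that your identically processed parent gives the A2030 call before cloning.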